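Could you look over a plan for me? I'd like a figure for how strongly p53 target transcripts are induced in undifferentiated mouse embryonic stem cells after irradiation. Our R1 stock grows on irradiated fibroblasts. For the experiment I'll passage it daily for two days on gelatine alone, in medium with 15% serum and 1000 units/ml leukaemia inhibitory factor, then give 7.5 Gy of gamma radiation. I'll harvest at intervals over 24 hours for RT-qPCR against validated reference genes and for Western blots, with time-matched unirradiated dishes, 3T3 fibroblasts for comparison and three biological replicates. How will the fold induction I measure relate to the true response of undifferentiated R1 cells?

On the face of it, your fold induction should be a fair estimate of the true response. You have time-matched unirradiated dishes, validated reference genes and independent replicates.

What might undo that is taking the cells off feeders. If a large fraction differentiated, you would be measuring a mixture, and p53 responses do change with differentiation. But would that happen here? The main thing feeders supply to maintain mouse stem cells is leukaemia inhibitory factor, and you are adding it at the standard 1000 units/ml, with serum. R1 cells stay largely undifferentiated on gelatine in that medium for several passages, and you need only three days including the time course. Even without the factor, extensive differentiation takes a few days. The two passages also help by diluting out fibroblasts, whose own p53 target transcripts would contaminate your baseline.

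So the first reading holds. Go ahead as planned, and take the irradiated-to-control ratio at each time as the response of undifferentiated R1 cells to 7.5 Gy, within your replicate error.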